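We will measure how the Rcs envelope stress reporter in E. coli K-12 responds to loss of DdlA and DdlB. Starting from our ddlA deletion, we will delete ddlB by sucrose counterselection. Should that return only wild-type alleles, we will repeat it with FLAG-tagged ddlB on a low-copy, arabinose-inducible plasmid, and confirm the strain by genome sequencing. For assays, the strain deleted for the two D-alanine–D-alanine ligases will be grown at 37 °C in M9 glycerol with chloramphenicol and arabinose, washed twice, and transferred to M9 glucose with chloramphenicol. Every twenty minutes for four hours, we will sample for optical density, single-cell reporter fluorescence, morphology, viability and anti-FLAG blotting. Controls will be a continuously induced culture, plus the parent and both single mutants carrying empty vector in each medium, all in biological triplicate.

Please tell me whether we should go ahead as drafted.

The direct deletion will very probably return only wild-type alleles, because DdlA and DdlB together supply the D-alanyl-D-alanine needed for wall synthesis. The draft anticipates this, and its assay conditions are clearly written for the plasmid-supported strain. A retained chromosomal copy of ddlB or a suppressor could confuse matters, but genome sequencing should expose either.

After the shift, there are few ways for cells to keep obtaining the dipeptide. M9 supplies none, and existing precursor pools should be used quickly. Two washes followed by glucose repression should deal with residual arabinose. The main reservoir is DdlB already made, which may disappear mostly by dilution. Four hours in this medium allows roughly three to four doublings, so the response could be late or incomplete. I cannot predict the threshold, but the FLAG blots, morphology and viability will show how far depletion has gone. A flat reporter in cells that still contain ligase and grow normally would say nothing against Rcs activation.

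Once the wall weakens, the most affected cells may lyse and lose their fluorescent protein to the medium, making the response appear to fade. Sampling single cells every twenty minutes gives a good chance of catching the earlier rise, while optical density and viability will identify when the measurements come to represent survivors. The carbon source change could itself alter fluorescence, but the parent and single mutants in both media cover that. Chloramphenicol and vector burden are shared by the controls, and the continuously induced culture will reveal whether the tagged enzyme supports an unstressed envelope.

I would go ahead as drafted. The likely construction obstacle already has a suitable fallback, and the planned measurements can distinguish a response to ligase loss from slow depletion, the medium shift and cell death.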